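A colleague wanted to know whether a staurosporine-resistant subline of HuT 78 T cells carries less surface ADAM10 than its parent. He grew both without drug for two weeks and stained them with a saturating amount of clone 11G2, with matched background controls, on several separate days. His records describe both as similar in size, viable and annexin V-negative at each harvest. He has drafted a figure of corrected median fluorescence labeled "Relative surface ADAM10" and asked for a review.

Keep the analysis and the axis label as they are. For each day, divide the subline's background-subtracted median by the parent's background-subtracted median, then plot those ratios with their spread. Treat independent cultures as the replicates, and use the same gates and detector settings for both lines.

Seeing staurosporine and 11G2 together does prompt one question, which is whether either population was exposing phosphatidylserine when stained. T cells undergoing apoptosis can lose nearly all 11G2 staining despite increased ADAM10-dependent shedding, probably because the exposed lipid pulls the antibody's binding site toward the membrane. A comparison between dying and healthy cells would therefore need a measurement independent of that site.

His records answer the question. Both lines were annexin V-negative at every harvest, and the drug is only part of the subline's history. There is no difference in phosphatidylserine exposure to distort the comparison, so a reproducible difference in staining can be read as a difference in surface ADAM10. He should mention the annexin V status in the legend and proceed without further assays.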